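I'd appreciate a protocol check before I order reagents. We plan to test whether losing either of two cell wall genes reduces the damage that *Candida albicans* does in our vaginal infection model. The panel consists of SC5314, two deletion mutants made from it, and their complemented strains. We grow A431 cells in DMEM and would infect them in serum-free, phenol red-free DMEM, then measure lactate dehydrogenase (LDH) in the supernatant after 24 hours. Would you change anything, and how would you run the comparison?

Keep DMEM and run the comparison as you propose. The medium becomes a concern with clinical vaginal isolates, which can stay as yeasts or short germ tubes in shaken, serum-free DMEM and may look harmless in a damage assay. For those, I would pilot buffered RPMI-1640 alongside it. Your strains all come from SC5314, which forms hyphae in DMEM, and you are asking what each deletion takes away from that parent.

1. Plate 5 × 10⁴ A431 cells per well in 96-well plates. Once they are confluent, withdraw serum overnight.

2. Grow all five strains as yeasts under identical conditions. Wash and count them carefully, since unequal inocula could pass for an effect of the deletion.

3. Count the epithelial cells in a spare well, and infect replicate wells at the same ratio for every strain. One yeast per 100 cells is a reasonable starting dose. Continue to omit serum, which contributes LDH and can make hyphae clump.

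4. Put the parent, uninfected wells and full-lysis wells on every plate, all in the same DMEM.

5. Incubate at 37 °C under CO₂. Examine the wells at 4 and 24 hours, noting any mutant that grows or filaments differently from the parent.

6. Collect supernatants at 24 hours and assay LDH. Confirm that the parent reads clearly above background and within the kit's linear range.

7. Subtract the uninfected mean from each reading, and divide by the corrected parent value from that plate.

8. Repeat with fresh cultures on separate days, treating each day as one biological replicate.

If a mutant consistently causes clearly less damage and complementation restores it, conclude that the gene contributes to damage under these conditions, and report any growth or hyphal defect alongside that result. Go ahead and order the DMEM.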